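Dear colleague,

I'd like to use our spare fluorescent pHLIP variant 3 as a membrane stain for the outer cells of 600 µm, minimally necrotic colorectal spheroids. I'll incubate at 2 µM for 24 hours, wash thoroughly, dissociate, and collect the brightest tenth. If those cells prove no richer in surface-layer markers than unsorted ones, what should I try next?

Reply:

Free peptide staining everything during dissociation is the obvious fear, but your thorough wash makes that unlikely. I'd question the use of brightness as a measure of nearness to the medium. Over a long incubation, a stain can gather wherever conditions trap it, however slowly it gets there.

This peptide inserts into membranes in acid, so your gate will favor the interior. Tightening it would only take you further from the cells you want.

At your dose and timing, the rim is moderately labeled, signal dips at about 50-100 µm, and the core is much brighter, probably because inserted peptide persists. Try K-pHLIP instead, the non-inserting control, which labels roughly the outer 50 µm and spares the core. First cut 5 µm equatorial sections from spheroids given each peptide, to check those zones in your line. If the control is confined to the rim, sort the K-pHLIP-positive cells and repeat your marker test.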